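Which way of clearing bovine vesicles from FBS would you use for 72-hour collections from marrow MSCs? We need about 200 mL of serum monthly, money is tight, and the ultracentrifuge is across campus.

I'd use PEG precipitation, which is cheap and needs only a benchtop centrifuge. Add 50 mL of sterile 50% w/v PEG 6000 to 200 mL FBS for a final 10%, leave overnight at 4°C and spin at 1,500 g for 30 minutes. Keep the supernatant, sterilize it at 0.22 µm and freeze aliquots. Start at 5% in medium. Marrow MSC growth isn't assured, so first compare cell counts over 72 hours against untreated serum, allowing for dilution by the PEG. Residual polymer complicates functional assays and mass spectrometry, so include a PEG-only control and clean up proteomics samples.

I'd avoid 100 kDa centrifugal filters. They strip most serum protein and much growth factor activity, which can slow MSCs even in 10% serum while viability looks normal.

If the cells struggle, or PEG is unacceptable, batch the job across campus. Dilute FBS to 20% in medium, spin at 100,000 to 120,000 g for 18 hours at 4°C, and take the upper 80% before sterile filtering. Dilution improves clearance, but your monthly serum becomes a liter, or about five runs in a typical swinging bucket rotor.

Serum-free collection is worth trying if you can shorten it to 24 to 48 hours.

Whichever you choose, expand in ordinary FBS, rinse twice and use depleted serum only for collection, which may cut your needs considerably. Process a cell-free medium blank alongside, since no method removes all bovine background.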